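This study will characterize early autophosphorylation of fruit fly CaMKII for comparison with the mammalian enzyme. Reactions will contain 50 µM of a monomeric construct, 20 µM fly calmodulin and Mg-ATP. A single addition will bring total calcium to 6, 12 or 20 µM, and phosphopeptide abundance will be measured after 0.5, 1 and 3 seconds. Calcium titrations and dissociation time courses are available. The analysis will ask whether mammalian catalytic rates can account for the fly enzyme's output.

Phosphorylation measured within seconds of a small calcium addition comes from a calmodulin pool in which very few molecules are fully loaded. The N-lobe exchanges ions rapidly, the C-lobe fills slowly and holds them, and binding sites outnumber ions. An equilibrium estimate of the four-ion form, CaM4, can inflate predicted output by about two orders of magnitude, even after the severalfold loss from barring other forms from the kinase. An ordinary fly enzyme could then appear remarkably slow.

We will therefore model loading as a time-dependent process. Each lobe will carry zero to two ions, giving nine free and nine kinase-bound states linked by mass action. Free plus bound calcium will always equal the amount added.

Binding cycles will be thermodynamically consistent. Whatever factor kinase binding lowers a calcium Kd by, that calcium step must lower the kinase Kd by the same factor. Fits to the dissociation time courses will apportion it between association and dissociation rates.

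Subunits carrying calmodulin will pair and react at the mammalian values, about 1 per second for CaM4 and one tenth to one twentieth of that for a single filled lobe.

We will sample uncertain constants and rank their partial rank correlations with output at each quench time. Pairing affinity will be included throughout, and affinity for calcium-free calmodulin will receive particular attention at the lowest dose. A species difference will be proposed only if the measurements fall outside the resulting prediction range.

For quality control, we will plot free calcium and each state. Summed CaM4 must not exceed 1.5, 3 and 5 µM at the respective doses. Exploratory runs may use four kinetic states, loading ions in pairs, at the cost of overestimates up to roughly 60%.

The expected biases come from well-mixed monomer theory and are experimentally unconfirmed. We will recompute them with fly constants and will not extend them to holoenzymes.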